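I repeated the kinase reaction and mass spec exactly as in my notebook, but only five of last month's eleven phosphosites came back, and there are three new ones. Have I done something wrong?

Probably not. Partial overlap is common in phosphosite mapping, especially for weak sites. In a standard data-dependent run, the instrument picks peptides to fragment partly by chance, so a site missing from the list may still be in the sample.

Start by checking whether the three new sites sit on the same peptides as the missing ones. If so, the software may just have placed the phosphate on a neighbouring residue. Search both datasets together with identical settings, and treat localisation probabilities below 0.75 as ambiguous.

Next, extract the precursor signals for all fourteen sites from both raw files in Skyline, or ask your facility to. If the peaks are present in both at similar relative intensities, the difference is only sampling. If phosphopeptides have all dropped while unmodified peptides are steady, suspect weaker kinase or old ATP, and use fresh aliquots. If the unmodified peptides have dropped too, look at loading, digestion or instrument sensitivity. If you enriched, recovery at that step is another likely variable.

Some of the shifting sites may also not come from your kinase. Even bacterially expressed substrate can give trace phosphosites that come and go between runs, so a single control can miss them. Not every preparation does, so check yours.

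For the next attempt, run three reactions side by side with three no-kinase controls containing substrate and ATP, all processed identically and with the controls injected first. Give the facility an inclusion list of all the candidate peptides. Keep sites that are well localised in at least two reactions and whose peak areas are consistently above the controls, and use PRM for any important stragglers. Meanwhile, the five that repeated are your best candidates to follow up.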